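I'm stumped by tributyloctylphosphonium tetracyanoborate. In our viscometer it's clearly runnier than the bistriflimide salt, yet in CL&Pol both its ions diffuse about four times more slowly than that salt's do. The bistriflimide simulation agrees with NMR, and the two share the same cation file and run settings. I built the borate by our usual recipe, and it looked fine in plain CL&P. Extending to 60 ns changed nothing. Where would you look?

I would look first at the borate's charges. If your recipe uses an electrostatic potential fit such as CHELPG, tetracyanoborate can look fine in CL&P yet aggregate with Drudes, slowing both ions. Possibly the induced dipoles amplify errors in the poorly constrained boron and carbon charges.

1. Check the boron-boron radial distribution function for close contacts that grow relative to CL&P.
2. Calculate atomic dipole moment corrected Hirshfeld (ADCH) charges, for example in Multiwfn. Average equivalent atoms, keep the total at minus one, and enter them before adding Drudes. Rerun with nothing else changed, checking clustering, density and diffusion.
3. If it stays slow, divide the final epsilon values by their CL&P originals in both salts. Cation-anion ratios of one mean induction is counted twice. Correct the fragment assignments and regenerate from unscaled files, scaling only cation-anion pairs, since scaling all pairs makes the liquid far too fluid.
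4. Check the fragment inputs. Tetracyanoborate has no dipole, and needs its own polarizability and dimer distances. Calculate the factors with SAPT if the inputs are right.
5. Check that the atomic polarizabilities, including boron's contribution, reproduce a quantum value for the anion, and that Thole damping covers the new types. Unusually large nitrogen Drude displacements suggest overpolarization.

After each change, 5 to 10 ns should reveal a fourfold shift in mean squared displacement. If everything checks out, refit the nitrogen Lennard-Jones terms against cation-anion interaction curves and density, keeping your viscosity as the independent test.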